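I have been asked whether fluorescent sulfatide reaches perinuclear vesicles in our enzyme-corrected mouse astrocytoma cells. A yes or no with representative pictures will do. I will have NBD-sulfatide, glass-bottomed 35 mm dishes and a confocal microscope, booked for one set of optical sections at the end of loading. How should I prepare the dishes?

Surface-bound dye could be mistaken for uptake, but optical sections will let me distinguish it from internal vesicles.

The ordinary preparation is to wash and image, which throws away everything outside the cells. That causes trouble when the remainder is used to estimate a total. In a turnover assay it would matter greatly, because fluorescent products mostly leave the cells and must be measured in the chase medium.

My cells may well export products too. But I am only asking whether label arrives at a location, and label seen in a vesicle has arrived however much else has left. I can discard the medium.

I will deliver the anionic lipid as I would DNA, mixing 5 nmol in 1.5 µL methanol with 1.5 µL FuGENE HD per dish, which gives the parent line three to four times the uptake from albumin. After a short loading of about 30 minutes, I will wash normally and image, since corrected cells go on to degrade the probe and pass its label to the Golgi and other membranes.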